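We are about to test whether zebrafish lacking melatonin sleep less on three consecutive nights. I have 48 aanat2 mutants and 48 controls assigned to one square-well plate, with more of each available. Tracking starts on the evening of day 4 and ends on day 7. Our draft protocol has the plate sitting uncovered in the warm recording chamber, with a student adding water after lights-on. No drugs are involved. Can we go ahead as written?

Make one change first: close the wells with clear qPCR adhesive film. The fish tolerate this, however worrying the oxygen supply seems. Your student would be abruptly diluting salts that had concentrated all day, and that cycle might be why uncovered larvae reportedly flag sooner. The link has not been tested.

Fill each well level with its rim, stick the film firmly onto dried rims, and add nothing until the run is over. Omit every well that traps a bubble, since bubbles can mislead the tracker. Cover those losses with a second sealed plate containing both genotypes, and check that controls remain lively on day 7.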